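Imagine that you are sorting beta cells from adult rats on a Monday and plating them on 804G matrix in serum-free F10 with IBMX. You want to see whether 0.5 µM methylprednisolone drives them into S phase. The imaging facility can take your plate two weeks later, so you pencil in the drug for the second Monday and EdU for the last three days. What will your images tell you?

Six days after plating, these cells are alive but no longer proliferate when given methylprednisolone. Nobody yet knows why. Your second Monday is day 7, so your images would make an active drug look useless. Start by day 3 and DNA synthesis rises. Start on day 1 and keep treating, and it stays raised for two weeks. So when the microscope date is far away, lengthen the treatment. Add drug or vehicle on the first Tuesday, refresh it every 72 hours, label for the last three days, and keep your appointment.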